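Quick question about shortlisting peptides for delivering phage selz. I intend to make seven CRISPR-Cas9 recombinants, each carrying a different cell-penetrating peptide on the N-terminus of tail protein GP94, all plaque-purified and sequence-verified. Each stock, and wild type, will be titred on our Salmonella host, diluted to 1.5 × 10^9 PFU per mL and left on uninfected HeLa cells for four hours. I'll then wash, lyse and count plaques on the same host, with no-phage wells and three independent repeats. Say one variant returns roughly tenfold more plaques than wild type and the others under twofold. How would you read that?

Let's start with what could change the count besides the peptide's interaction with HeLa cells. We have modified a tail protein, so a variant might infect Salmonella less efficiently. However, we titre each stock on the same host that we use for recovery. If only half its particles form plaques, we add twice as many particles and detect half of those recovered, so the factor cancels. Burst size mostly affects plaque size, and with no bacteria in the wells there is no replication during the four hours. To manufacture a tenfold gain, plating efficiency would have to change severalfold between input and recovery, which is unlikely.

Next we ask where the recovered phage were. Washing can leave particles on the cell surface, particularly with cationic peptides, so we are measuring bound plus internalised infectious phage. Binding could be a substantial share, which limits what we can claim about entry. For choosing among seven candidates, though, attaching to cells and staying infectious is a useful first criterion.

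We should therefore read the tenfold variant as a real lead, giving much more viable, cell-associated phage than wild type, and shortlist it. The others show little benefit in this display position and cell line, and altered tail function is no reason to discard the comparison. We can then confirm entry for the lead with a validated surface strip and a 4°C binding control, before testing whether it kills intracellular Salmonella.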